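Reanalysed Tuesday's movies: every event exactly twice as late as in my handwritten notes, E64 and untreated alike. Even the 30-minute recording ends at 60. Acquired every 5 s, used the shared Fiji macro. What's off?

Most likely the macro is using 10 seconds per frame instead of your 5, either hard-coded or left over from someone else's settings. An exact doubling that includes the length of the recording is a time-axis error, so your notes are almost certainly right and the movies should be fine.

Open one raw file without the macro, then compare its frame count with the stack the macro analyses. Thirty minutes at 5 seconds should give 360 or 361 time points.

- If both have about 360, the interval is wrong. Look at the frame interval under Image > Properties before and after running the macro, and search the code for 10, 0.167, "interval" or a division by 6 to get minutes. Set it to 5 seconds, including in any time-stamping step.
- If the analysed stack has about 720, two channels or z-planes are probably being counted as successive time points. Scrolling through will show alternating images. Reimport as a hyperstack with Bio-Formats, or use Stack to Hyperstack with the right dimensions, and check that the macro uses the frame count, since nSlices counts every image in the stack.
- If the raw file has about 360 distinct time points and the macro's interval looks right, check for a second multiplication, such as a correction for analysing every other frame when none were skipped.

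If it is still unclear, the acquisition timestamps in the original metadata will settle the true timing, and you can calculate from your scored frames directly. Elapsed seconds are (frame number minus 1) multiplied by 5, plus any delay between washout and the first frame. Halving the existing results also works once you have confirmed the cause, provided you add that delay afterwards.

Fix your own copy and check that the movie now ends at 30 minutes. Then tell whoever maintains the macro, because earlier analyses may be affected too. Having it print the interval in every results file will make a repeat easy to spot.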